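Anyone selecting self-cleaving DNA would naturally assume that strands running at the shorter product's position have been cut. Yet salt carried into the loading buffer lets some intact, guanine-rich strands fold tightly enough to run there too, and they are credited with activity they lack.

Protein blots invite a similar error. One antibody against RUFY1 gives bands at the sizes of both its forms, but the lower band survives RUFY1 depletion because another protein is detected there. In each case, an unexpected molecule takes the name of the one expected at that position.

Consider a worked case.

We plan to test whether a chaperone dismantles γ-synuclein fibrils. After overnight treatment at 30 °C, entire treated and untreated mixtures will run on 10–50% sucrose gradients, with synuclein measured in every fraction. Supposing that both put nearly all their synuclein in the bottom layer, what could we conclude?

Again, a position is serving as an identity, so conversion between two forms sharing it would be invisible. The bottom layer corresponds to the gel band, fibrils to its expected occupant, and dense oligomers to the intruder. These oligomers can reach 50% sucrose too. A chaperone that converted fibrils into them would therefore look inactive. We could conclude only that little monomer or light oligomer had accumulated.

Unlike folded DNA, the extra species is something we want to measure, and it happens to stay suspended when fibrils are pelleted in plain buffer. Spin both mixtures without sucrose at 100,000g for 30 minutes, and calculate fibrils from the synuclein lost relative to unspun samples. Then run the supernatants on gradients at 113,000g for 4 hours, counting everything deeper than a fresh monomer control as oligomer.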